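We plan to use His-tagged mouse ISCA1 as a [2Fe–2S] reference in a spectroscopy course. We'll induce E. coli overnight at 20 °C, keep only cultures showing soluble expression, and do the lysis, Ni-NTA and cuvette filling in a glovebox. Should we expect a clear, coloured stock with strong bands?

Inclusion bodies are the usual fear, but selecting cultures for soluble expression covers that. I'm less sure of the precaution you've adopted on behalf of the cofactor. Conditions that shelter one part of a molecule don't necessarily keep the whole of it in solution.

This construct can precipitate during anaerobic purification, for unknown reasons, although its paralog ISCA2 does well. You might get a faint spectrum and blame poor loading. Purified in air, ISCA1 can stay soluble with 80–90% of one cluster per dimer.

Other labs' results are mixed, so split a pellet and purify one half cold in air and the other in the box, with identical buffers. Compare UV-visible spectra first, looking for bands at 320 and 420 nm. If they differ, favour the anaerobic material, since air can alter a cluster without removing it. If they match, take the route giving more soluble, loaded protein. If only air works, confirm the cluster type by whole-cell Mössbauer spectroscopy before calling it a reference.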